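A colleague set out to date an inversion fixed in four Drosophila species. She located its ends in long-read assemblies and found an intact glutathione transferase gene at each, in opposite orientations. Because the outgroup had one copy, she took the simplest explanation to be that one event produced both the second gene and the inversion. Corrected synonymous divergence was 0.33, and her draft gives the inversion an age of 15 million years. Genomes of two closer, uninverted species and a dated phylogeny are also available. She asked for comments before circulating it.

Base the inversion's age on the species that carry it, and relabel 15 million years as the estimated age of the gene duplication.

The draft assumes that staggered breaks produced both changes. Yet the gene could have duplicated in tandem after the outgroup diverged, with an inversion much later relocating and reversing one copy. Breaks do fall between existing duplicates often enough that counting events is a poor guide. The resulting overestimate can amount to millions of years. Evidence on how frequently this misleads is thin, so the locus needs checking directly.

The revision should begin with two dates from the phylogeny: the common ancestor of the four carriers, and their divergence from the nearest uninverted species. These bracket the inversion and should be the headline result.

Next, she should align both breakpoint regions against one another and the uninverted chromosome, keeping the noncoding sequence. Staggered breaks duplicate whatever lies between them, often including intergenic DNA and partial genes. Her two intact genes, from a family that commonly forms clusters, suggest an earlier duplication.

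She should then examine the two closer species and build a gene tree including nearby family members and the outgroup. Adjacent counterparts of her two genes in an uninverted relative would strongly support duplication before inversion.

Her arithmetic can stay. With synonymous distance K = 0.33 and a per-lineage rate r = 0.011 per site per million years, T = K/(2r) is 15 million years, though it needs an uncertainty interval. If that clearly predates the bracket, the figure should show two events. T can date the inversion only if it fits the bracket and the structure supports simultaneous origin. Lacking both kinds of evidence, she could claim only an approximate upper limit.

Finally, the draft should acknowledge that gene conversion after inversion would invalidate that limit, and that an inversion long polymorphic in an ancestor can predate its bracket.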